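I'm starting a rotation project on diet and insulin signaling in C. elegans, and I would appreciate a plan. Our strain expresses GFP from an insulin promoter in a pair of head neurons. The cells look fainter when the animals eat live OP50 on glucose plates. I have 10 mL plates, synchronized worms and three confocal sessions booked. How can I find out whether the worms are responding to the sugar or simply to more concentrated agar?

Bring four groups to every session: water, D-glucose, L-glucose and sorbitol. It is tempting to rely on L-glucose as the perfect physical match, but it shares glucose's reactivity and can itself dim an insulin reporter. Its job is to test metabolism, while sorbitol tests osmolarity.

Spread 400 µL of 1 M stock, or water, per plate for about 40 mM. Dry for a day, seed, and expose L4 larvae for 24 hours.

Compare mean intensities with water, and above all compare each glucose with sorbitol, reporting confidence intervals. Then read the pattern:

- When every solute dims the cells equally, osmolarity is the likely cause.
- When only the glucoses do, the evidence points to glucose itself, with no need for metabolism.
- When D-glucose alone does, metabolism or stereospecific recognition is probably involved.

Live bacteria can consume D-glucose and sorbitol, so confirm all four groups on killed OP50. Add an unrelated osmolyte if sorbitol is hard to interpret. L-glucose affects some readouts and not others, and none of these outcomes establishes a mechanism.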